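A surgeon would naturally assume that a hole in the skull keeps framing the same piece of brain. In young minipigs, however, the skull remodels and the brain tilts, so labelled sites near the outer edge can end up under bone. Months later, the label seems to have failed.

In general, a change in which part is observed can pass for a change in the subject.

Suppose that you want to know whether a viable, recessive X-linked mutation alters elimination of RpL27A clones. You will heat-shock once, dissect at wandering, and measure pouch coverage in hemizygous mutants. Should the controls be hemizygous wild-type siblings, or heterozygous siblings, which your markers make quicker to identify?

Choose by asking whether both groups show you the same part of the population, since any standing difference between parts will be added to the result.

| Pig | Fly |
|---|---|
| Cortex first exposed | Heterozygotes, all female |
| Cortex exposed later | Hemizygotes, all male |
| Apparent loss of label | Apparent extra loss of clones |

The table cannot supply the direction, which is a particular fact: Minute cells occupy much less of the pouch in males, for unknown reasons. Heterozygous controls would make a harmless mutation look like an enhancer.

Use the hemizygous wild-type brothers, confirming sex before dissection and including them in every heat-shock batch. Measure border apoptosis separately, through the full depth of the disc. It shows no detectable sex difference, and lower coverage with unchanged border death suggests altered growth.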